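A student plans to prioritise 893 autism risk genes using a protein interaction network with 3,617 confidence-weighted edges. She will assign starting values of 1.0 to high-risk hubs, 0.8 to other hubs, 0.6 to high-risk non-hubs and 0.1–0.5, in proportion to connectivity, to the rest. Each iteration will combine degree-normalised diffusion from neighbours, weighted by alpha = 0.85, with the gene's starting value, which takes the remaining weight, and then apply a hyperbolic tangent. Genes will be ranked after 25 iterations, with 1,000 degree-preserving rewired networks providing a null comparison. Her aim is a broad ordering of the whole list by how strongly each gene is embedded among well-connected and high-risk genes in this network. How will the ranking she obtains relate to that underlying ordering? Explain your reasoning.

This kind of propagation was developed for large, sparse graphs, and it relies on meaningful edges and enough connectivity for scores to spread. Your student's network averages about eight confidence-weighted connections per gene, which is adequate. Any isolated genes will be scored from their starting values alone and generally rank low, as her aim requires.

I would consider whether alpha dictates the order. For a small change to reshuffle the list, diffusion and starting values would have to favour very different genes. Here both largely reward connectivity and closeness to high-risk hubs, so moving from 0.85 to 0.8 or 0.9 should mostly swap near neighbours in the ranking.

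The hyperbolic tangent could also compress differences, but it is monotonic and will not produce ties at these values. Applied repeatedly, it moderates the strongest hubs and helps convergence. After 25 iterations, the remaining error should be roughly 2% of its initial size or less.

Her ranking should therefore track the intended ordering well, with high-risk hubs and their well-connected partners at the top, peripheral genes at the bottom, and some uncertainty among close scores. The rewired networks ask whether a gene scores higher than its degree and starting value predict, so a correctly top-ranked hub need not stand out against them.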